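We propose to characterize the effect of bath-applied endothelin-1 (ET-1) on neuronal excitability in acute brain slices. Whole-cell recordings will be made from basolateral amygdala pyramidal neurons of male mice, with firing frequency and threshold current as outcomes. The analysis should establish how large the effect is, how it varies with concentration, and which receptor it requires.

Evoked firing in these neurons is partly suppressed by 200 pM ET-1 and abolished by 1 nM. Slices also retain blood vessels, and concentrations from 1 nM upward appear to constrict the large ones and destabilize recordings, though this is less firmly established. A standard nanomolar series could thus return only zeros, without distinguishing strong inhibition from possible injury or vascular disturbance.

1. The primary concentration will be 200 pM. Each cell will receive 500 ms current injections from 0 to 500 pA in 100 pA increments, at baseline and during treatment. Changes in frequency and threshold current will be compared with vehicle, accounting for cells that share an animal.

2. Before any higher dose is interpreted, a few fresh slices will be exposed to 200 pM and then 1 nM. We will track spikes, series resistance, input resistance, resting potential and the diameter of a nearby vessel. Vessels will be measured at both doses, since the lower one cannot be assumed to spare them.

3. Whenever firing ceases, we will inject stronger current and attempt washout. Recovery by either route will count. Failed washout alone will not be classed as injury, because ET-1 binds tightly.

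4. The concentration range will be widened only if the tissue stays still, cells stay healthy and lost spikes can be recovered. We will not interpolate between 200 pM and 1 nM without measuring there.

5. Receptor dependence will be tested at 200 pM, where suppression requires ETB receptors, although the cell type responsible is unresolved. Each antagonist will also be given alone, because the ETB blocker BQ-788 increases firing by itself at 2 nM.

6. Neither vehicle nor antagonist results will substitute for the stability checks. Vehicle causes no constriction, and a blocker might prevent constriction and silencing together.

Our main conclusion will rest on 200 pM. Nanomolar silence will be reported as neuronal inhibition only for recordings that satisfy step 4, and otherwise as spike loss of undetermined cause.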